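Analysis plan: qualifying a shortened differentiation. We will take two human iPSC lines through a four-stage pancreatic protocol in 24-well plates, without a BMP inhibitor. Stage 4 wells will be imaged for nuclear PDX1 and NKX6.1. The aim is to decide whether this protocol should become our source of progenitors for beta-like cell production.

Acceptance usually rests on double-positivity, which can pass progenitors that express intestinal CDX2 and produce very few beta-like cells. We will therefore co-stain CDX2, with definitive endoderm as negative control, and report triple-positive nuclei over all PDX1+/NKX6.1+ nuclei. Because no cutoff exists, sister wells will be scored for NEUROD1 and NKX2.2 three days into induction. High co-expression with poor induction will trigger a repeat with 50 ng/mL Noggin during stages 2–4, alongside the unchanged protocol. For each line, we will accept a protocol on its C-peptide+/NKX6.1+ yield, however low its CDX2.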